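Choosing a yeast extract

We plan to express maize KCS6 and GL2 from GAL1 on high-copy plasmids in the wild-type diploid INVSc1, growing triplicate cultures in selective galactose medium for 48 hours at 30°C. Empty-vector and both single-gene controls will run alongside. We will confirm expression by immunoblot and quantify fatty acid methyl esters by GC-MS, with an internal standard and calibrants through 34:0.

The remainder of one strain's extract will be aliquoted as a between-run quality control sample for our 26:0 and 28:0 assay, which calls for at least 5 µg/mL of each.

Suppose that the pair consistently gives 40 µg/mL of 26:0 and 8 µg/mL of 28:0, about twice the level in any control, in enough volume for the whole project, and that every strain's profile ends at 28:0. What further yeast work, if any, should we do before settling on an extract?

Your quality control sample needs at least 5 µg/mL of each analyte, and the KCS6 plus GL2 extract gives eight times that for 26:0 and 1.6 times that for 28:0. The best control, at about half those levels, would have ample 26:0 but only around 4 µg/mL of 28:0. So the pair is the one that meets both requirements.

It is tempting to worry that the profiles stop at 28:0, since you might have hoped for longer products from these proteins. Wild-type yeast also has its own elongases and makes plenty of 26:0, which complicates any claim about which enzyme made what. Those points would matter if you were trying to establish how GL2 changes the specificity of KCS6. They do not affect a sample used to track an assay between runs, where a molecule of 28:0 serves equally well whichever enzyme produced it. Longer chains would add nothing to an assay for 26:0 and 28:0.

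The things that could actually disqualify the extract are already covered. A single lucky culture is unlikely, because the result is consistent across triplicates. The concentrations rest on GC-MS with an internal standard and calibrants that cover both chain lengths, so there is little reason to suspect the identities or amounts. High-copy plasmids can give variable expression from one batch to the next, but you have enough volume for the whole project and will not need to reproduce the batch. The margin for 28:0 is the smaller one, yet 8 µg/mL is still comfortably above your stated minimum.

Deleting a native elongase, changing hosts or tuning induction might give you a different profile, but it would cost weeks to replace material that already does the job. On the results you describe, I am confident that no further yeast work is needed. Choose the KCS6 plus GL2 extract and aliquot it as planned.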